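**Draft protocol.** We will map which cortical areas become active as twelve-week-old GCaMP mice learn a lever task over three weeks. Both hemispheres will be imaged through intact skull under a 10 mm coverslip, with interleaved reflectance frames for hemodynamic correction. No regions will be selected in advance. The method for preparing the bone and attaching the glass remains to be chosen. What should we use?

**Comments.** Blood volume changes are the familiar concern, but the reflectance frames provide for those. The open step puts a permanent layer over a field where any spot might matter. If such a layer sets spontaneously, its imperfections can be sealed in before they are noticed.

Cyanoacrylate or methacrylate could thus hide a small active area, which you might then describe as uninvolved in learning. Choose UV-cured NOA61, so that correction comes before hardening. Omit pretreatment, since EDTA adds no measurable vessel visibility, and urea with detergent tends to cloud within weeks. Other laboratories report mixed outcomes, which is why the last step matters.

1. Glue the head plate to clean, dry bone outside the field, and wait ten minutes.
2. Place a little NOA61 centrally, lower the coverslip, and fill through the edge gaps.
3. Remove every bubble under magnification.
4. Shield the eyes and cure for about two to five minutes at 310–330 nm, after testing a spare drop.
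5. Record the obscured area and vessel visibility that day and weekly, treating hidden pixels as missing data.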